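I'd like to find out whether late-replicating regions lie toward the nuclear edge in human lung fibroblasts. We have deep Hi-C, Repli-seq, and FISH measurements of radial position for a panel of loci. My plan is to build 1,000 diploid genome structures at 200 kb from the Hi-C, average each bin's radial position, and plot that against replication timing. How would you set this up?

Your plot depends on keeping rare contacts between chromosomes. Each appears in only a few structures, but together they constrain where the model puts chromosomes. With simulated fibroblast Hi-C alone, at your resolution and population size, an interchromosomal probability cutoff of 0.002 recovers the reference radial positions and 0.008 does not. Discarding everything under about 1% could therefore distort your position axis.

Set the interchromosomal cutoff separately from the intrachromosomal one. Add contacts in stages from high probability down to about 0.002, optimizing to convergence each time. Keep going even if an earlier stage satisfies its restraints, because that doesn't show that positions are right.

The advantage isn't established for experimental maps, where random ligation and counting noise affect rare contacts most. So build a second population ending at 0.008, with everything else fixed. Leave the FISH out of both fits and compare each model's radial positions with it. Don't choose by the replication trend, since that is what you are testing.

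Make the Repli-seq plot from the population that agrees better with FISH.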